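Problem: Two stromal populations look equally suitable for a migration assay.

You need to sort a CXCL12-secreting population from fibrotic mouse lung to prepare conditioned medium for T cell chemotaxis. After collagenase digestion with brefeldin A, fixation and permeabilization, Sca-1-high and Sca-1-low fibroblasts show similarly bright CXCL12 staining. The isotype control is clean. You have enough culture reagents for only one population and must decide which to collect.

Most people would extend the brefeldin A incubation and take whichever population ends up brighter. However, that leaves previously bound CXCL12 on the membrane, where the antibody still detects it. An isotype cannot flag this specific binding. You could select cells coated with their neighbors' chemokine and harvest medium containing very little.

To resolve the tie, prepare two aliquots after about four hours of total brefeldin A exposure. For surface signal, stain cold, intact cells before fixing and permeabilizing. For total signal, stain afterward. Keep the antibody, dose and cytometer settings identical, and subtract a separate background for each aliquot. Compare populations on total median minus surface median.

Run Cxcl12 qPCR on both sorted populations too, since endocytosis can put borrowed protein inside a cell. Culture the population supported by both internal protein and transcript.

The subtraction is approximate, and unequal capture has little evidence behind it beyond one tumor model. Check your lung result by masking surface epitopes with unlabeled antibody of the same clone before the internal stain.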